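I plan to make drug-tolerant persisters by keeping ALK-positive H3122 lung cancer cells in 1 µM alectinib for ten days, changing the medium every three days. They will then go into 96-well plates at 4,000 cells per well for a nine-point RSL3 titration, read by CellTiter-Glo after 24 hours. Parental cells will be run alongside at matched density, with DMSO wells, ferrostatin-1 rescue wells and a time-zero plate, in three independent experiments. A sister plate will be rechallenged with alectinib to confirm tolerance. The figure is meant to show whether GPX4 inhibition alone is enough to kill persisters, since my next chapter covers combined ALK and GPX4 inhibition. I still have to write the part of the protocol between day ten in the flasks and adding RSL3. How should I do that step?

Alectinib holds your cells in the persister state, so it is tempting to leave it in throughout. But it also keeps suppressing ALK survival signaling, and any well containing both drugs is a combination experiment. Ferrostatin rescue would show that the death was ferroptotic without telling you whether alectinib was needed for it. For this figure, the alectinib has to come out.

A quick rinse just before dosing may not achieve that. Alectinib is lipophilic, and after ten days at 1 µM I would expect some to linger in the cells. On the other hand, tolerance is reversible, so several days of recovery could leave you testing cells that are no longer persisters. Is there a time when ALK is working again and the cells are still tolerant? Nothing in the plan would tell you. If retained drug keeps ALK off, the RSL3 wells are effectively a combination. The rechallenge could mislead you too, because adding alectinib to cells that are already inhibited would give a flat curve that looks like tolerance.

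So let a measurement set the gap. On day ten, wash the flasks thoroughly, detach gently and replate in alectinib-free medium, handling the parentals identically. Do this first as a time course, sampling on days 0, 1, 3, 7 and 14, and compare the ratio of phosphorylated to total ALK with untreated parentals and persisters kept on drug. Then schedule RSL3, the time-zero reading and the sister plate's rechallenge for the earliest point at which phosphorylation has recovered.

Killing at that point, with tolerance intact, supports your claim. If no such window exists, say only that persisters are sensitive after washout and that ALK may still have been suppressed.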